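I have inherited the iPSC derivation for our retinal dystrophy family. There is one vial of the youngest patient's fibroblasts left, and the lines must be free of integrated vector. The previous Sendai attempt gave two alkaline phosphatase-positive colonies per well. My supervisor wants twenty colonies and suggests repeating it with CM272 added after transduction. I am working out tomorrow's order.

Before ordering, I need to ask whether the drug suits the vector. CM272 provokes a type I interferon gene response, while Sendai is a replicating RNA virus. That pairing may give me nothing at all. The support is slim and causation hasn't been shown, but this is our last vial. Spreading it over additional treated wells would expose them all to the same failure, since the drug is useless once the factors are gone.

That leaves two choices, as lentivirus integrates. Plain Sendai would need 20/2 = 10 wells plus a margin. Episomal plasmids would let me keep CM272. Pretreating and rinsing before Sendai isn't a dependable third choice, because it is untested and antiviral genes are up by 48 hours.

I'll propose fourteen wells of plain Sendai and freeze any surplus cells. If those fall short, I'll transfect episomal plasmids and then try 200 nM for 48 hours, first confirming that H3K9me2 drops against total H3 without slowing growth. I'll judge that by day-30 colonies per seeded cell beside a matched vehicle control.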